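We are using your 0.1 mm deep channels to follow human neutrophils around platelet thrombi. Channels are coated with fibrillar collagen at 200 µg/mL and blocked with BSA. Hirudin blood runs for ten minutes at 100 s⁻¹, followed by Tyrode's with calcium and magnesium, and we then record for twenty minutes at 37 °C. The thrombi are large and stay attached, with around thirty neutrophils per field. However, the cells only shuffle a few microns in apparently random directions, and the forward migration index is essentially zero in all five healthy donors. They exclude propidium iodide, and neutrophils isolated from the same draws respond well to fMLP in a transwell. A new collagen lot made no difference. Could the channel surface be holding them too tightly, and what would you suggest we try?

The switch to Tyrode's is a likelier cause than the surface. Washing out blood slows healthy neutrophils and removes their upstream bias, even with calcium and magnesium present. Growing thrombi probably release attractants that trail downstream and fade without fresh platelets, so large thrombi alone are not enough. Stopping flow has a similar effect.

I would record in continuously flowing hirudin blood at 100 s⁻¹, labelling neutrophils with fluorescent anti-CD66b at about 1 to 2 µg/mL. This takes 10 µL/min per millimetre of channel width. Using one donor, compare blood, autologous hirudin plasma and Tyrode's at the same flow rate, then return blood to the Tyrode's channel. Migration in blood, or recovery, would implicate the washout. Plasma gives clearer images but supplies few platelets, so it may fail too.

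If cells stall in blood too, check shear and that thrombi are still growing, and start recording after about five minutes. Keep your collagen concentration, since lowering it gives smaller thrombi and fewer neutrophils. To test for excessive adhesion, add 10 nM fMLP at the end. Cells that polarize but cannot detach their tails are probably stuck, in which case try blocking with human serum albumin or autologous plasma.

Also check the axis of your forward migration index. Calculate it along the flow, with upstream positive and rolling cells excluded. Measure distance to each cell's nearest thrombus too, scoring cells already touching one separately.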